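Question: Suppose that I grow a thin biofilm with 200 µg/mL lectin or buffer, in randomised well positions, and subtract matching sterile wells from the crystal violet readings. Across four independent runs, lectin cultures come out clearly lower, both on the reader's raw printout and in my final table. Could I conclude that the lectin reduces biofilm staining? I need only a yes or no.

Best answer: Edge evaporation is the usual objection, but randomising positions keeps it from favouring either group.

Your correction does carry a background over from sterile wells into cultures, which overcorrects if cells reduce that background. Protein can stain more without bacteria, probably by coating the plastic, so subtracting it can make an unchanged biofilm look inhibited.

For that to give a false yes, however, the subtraction must be what creates the gap. Yours would already be there on the raw printout. Any extra dye held by the lectin would raise the treated readings, working against the decrease. Overcorrection might exaggerate the size, but you're asking only about direction. Go ahead as planned, and conclude that the lectin reduces staining.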